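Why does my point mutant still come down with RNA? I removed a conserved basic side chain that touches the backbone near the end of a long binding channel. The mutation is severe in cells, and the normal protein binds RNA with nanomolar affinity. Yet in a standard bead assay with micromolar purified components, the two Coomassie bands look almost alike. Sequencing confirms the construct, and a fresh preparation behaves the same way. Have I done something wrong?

Probably not. That is the result I would have predicted from your interface and concentrations. Work through it in this order.

1. Count what is left. A long channel grips RNA at many points, and losing one at the edge often leaves a tight binder. A severe phenotype doesn't change that count. I would expect a big drop with a small interface, a buried or base-specific contact, multiple lost contacts, misfolding or binding that was already borderline.

2. Put in your concentrations, because they may hide a real difference. Call total protein P and total RNA sites R, and let S = P + R + Kd. The share of protein bound is [S − sqrt(S² − 4PR)]/(2P). Suppose you have 1 µM protein and 2 µM sites. Moving Kd from 10 nM to 100 nM only takes you from 99% to 92%. Even at 1 µM, you capture 59%.

3. Treat the washes as a separate question. If nothing rebinds, you keep exp(−koff × t), where koff is the off-rate and t is total wash time. For one minute at 0.003 per second, that is 84%. A doubled rate gives 70%, while a tenfold increase gives 17%. A faint lane takes a big change, which ordinary salt levels won't necessarily supply.

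4. Get a number. Matching bands, after correction for input, show that the mutant binds, but its affinity could still be lower. Use a gel shift with trace RNA and a protein dilution series, or measure both rates by biolayer interferometry.

5. Look for another job the residue might do, such as contacting a partner protein. If you substituted cysteine, try serine as well to check for disulfide artifacts.

Reports from different labs don't all agree, and these explanations are only plausible until tested, so do step 4 before settling on them.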